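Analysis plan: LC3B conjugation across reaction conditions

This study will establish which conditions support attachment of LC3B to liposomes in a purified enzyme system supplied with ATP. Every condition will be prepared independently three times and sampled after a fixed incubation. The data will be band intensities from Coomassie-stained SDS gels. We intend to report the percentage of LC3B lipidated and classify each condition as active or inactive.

**Primary outcome.** We will report 100 × fast pellet band / summed LC3B bands from pellet and supernatant. Mobility alone is insufficient because LC3B AMPylated by ATG7 remains soluble yet can travel with LC3B-II, making inactive conditions appear active.

**Processing.** Stocks will be cleared of aggregates beforehand. Completed reactions will be centrifuged, detergent-free, at roughly 180,000 × g for half an hour. Supernatants will be removed fully and at once. Fractions will be equalized in volume with sample buffer, loaded identically, and measured within the linear range after background subtraction.

**Controls.** We will omit ATG3, liposomes and ATP in turn. The ATG3 omission is decisive because activation continues without conjugation, while ATP omission stops both. A condition will count as active only if its fast pellet signal consistently exceeds these controls. Poor membrane recovery, assessed by lipid tracer, will prompt longer centrifugation or flotation.

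**Error assessment.** We will tabulate the fast supernatant band as a proportion of total LC3B for each condition. No uniform correction will be applied, since active reactions may consume the intermediate.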